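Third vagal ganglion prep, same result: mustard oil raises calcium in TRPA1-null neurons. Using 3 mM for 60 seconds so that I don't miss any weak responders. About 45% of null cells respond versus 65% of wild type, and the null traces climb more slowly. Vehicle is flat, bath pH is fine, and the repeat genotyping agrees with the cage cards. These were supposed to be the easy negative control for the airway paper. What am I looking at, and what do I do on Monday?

You are most likely looking at TRPV1 activation by too much mustard oil. It is reasonably selective for TRPA1 at tens of micromolar, but at millimolar concentrations it also activates TRPV1, which is abundant in vagal neurons. That fits both the slower rise and the large responding fraction, so your knockouts are probably fine. The other candidate is nonspecific calcium entry or store release, since 3 mM of a reactive electrophile for a minute can injure cells.

On Monday, make fresh dilutions and run both genotypes at 10, 30, 100 and 300 µM, for 30 to 60 seconds each. Finish with 1 µM capsaicin and then 50 mM KCl to identify TRPV1-positive and viable neurons. Use separate coverslips for each concentration if you can, because responses desensitise. I would expect clear wild-type responses and essentially silent nulls at 30 to 100 µM. Flush or replace the tubing first, as mustard oil lingers and could contaminate your low doses.

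On spare null coverslips, repeat 3 mM with and without a TRPV1 antagonist, such as 1 µM AMG9810 preapplied for five minutes, and confirm that it blocks capsaicin. If the response disappears, you have your explanation. If it persists, recovers poorly or appears in glia too, suspect toxicity and drop that concentration. If your existing recordings included capsaicin, check now whether the null responders were also capsaicin sensitive.

Should the nulls still respond at 30 to 100 µM, try the TRPA1 antagonist A-967079 at 1 µM. Block would suggest residual channel function, and I would then check what the allele deletes and genotype the actual tissue donors.

For the paper, use the highest concentration that leaves the nulls silent, probably 100 µM, and don't count the 3 mM responses as TRPA1 mediated. To catch weak responders, use a fixed threshold based on baseline noise and your vehicle traces.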